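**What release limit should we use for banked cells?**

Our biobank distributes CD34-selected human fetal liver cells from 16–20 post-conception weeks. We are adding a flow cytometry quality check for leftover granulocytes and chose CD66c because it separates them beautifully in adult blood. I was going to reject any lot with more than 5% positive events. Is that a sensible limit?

**Best answer:** That limit could reject good lots. In fetal liver of this age, the CD34+ cells themselves commonly express CD66c, possibly a majority of them. Switching to CD33 brings the same problem. Plot CD66c against CD34 using a fetal fluorescence-minus-one threshold, then inspect the CD34+CD38−CD45RA−CD90+ subset to see how much of your desired product would be called contamination. Count residual granulocytes among CD34-negative events with appropriate side scatter, and do not clean lots with CD66c beads. The evidence supplies no reference percentages, so establish your range across donors with your own clone.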